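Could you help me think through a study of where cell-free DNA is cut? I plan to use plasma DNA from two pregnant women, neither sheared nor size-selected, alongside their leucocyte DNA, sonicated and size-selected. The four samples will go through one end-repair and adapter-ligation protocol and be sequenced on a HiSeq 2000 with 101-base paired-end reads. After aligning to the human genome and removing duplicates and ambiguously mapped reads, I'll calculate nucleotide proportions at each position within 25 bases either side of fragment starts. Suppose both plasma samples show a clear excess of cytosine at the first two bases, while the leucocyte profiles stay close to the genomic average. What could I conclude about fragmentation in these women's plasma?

End repair fills in 5′ overhangs and trims 3′ overhangs, leaving each strand's 5′ end where it was. The first base of a read therefore marks the original break, provided you haven't trimmed or clipped it. Sonication breaks DNA with only weak sequence preference, so your leucocyte libraries show what nearly random ends look like after passing through your workflow.

Could ligation, amplification or sequencing favour fragments that begin with cytosine? These steps do have modest biases, but the sonicated DNA offers them ends of every sequence and goes through the same protocol, instrument and filters. A preference strong enough to create a clear cytosine excess in plasma would also enrich cytosine in those libraries. Their profiles stay near the genomic average, so this explanation fails. Size selection of the leucocyte DNA doesn't undermine the comparison, because it sorts by length and is essentially indifferent to the two terminal bases.

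You could conclude that fragmentation of these women's plasma DNA is non-random, with breaks preferentially leaving cytosines at the first two positions of the 5′ end. That is what you would expect from nucleases with sequence preferences acting on chromatin during cell death or afterwards in the circulation. To establish that the two cytosines tend to occur together as a CC motif, count the terminal dinucleotides in the same reads.

The profile doesn't itself identify the enzyme, and it describes total plasma DNA, which is mostly maternal with a smaller placental contribution. For that pool, you would have good evidence of a biological cleavage signature shared by both women.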